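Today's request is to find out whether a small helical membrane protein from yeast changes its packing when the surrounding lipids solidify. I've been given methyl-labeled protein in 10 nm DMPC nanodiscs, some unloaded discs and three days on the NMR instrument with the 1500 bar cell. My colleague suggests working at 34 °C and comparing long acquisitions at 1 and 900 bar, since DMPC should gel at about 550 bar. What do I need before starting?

Above all, I need the gelation pressure with the protein present. A small embedded barrel can raise it by 600–650 bar, as though the sample were 10 °C warmer. Borrowing that offset gives 60 × (34 − 25) + 600 ≈ 1150 bar, so both proposed spectra could show mostly fluid membranes. At 27 °C the estimate falls to about 750 bar, halfway up my range. I'll start there.

Helices might give a different offset, even a negative one, so day one goes to measuring it. I'll follow acyl-chain proton intensity in loaded and unloaded discs in 100 bar steps, waiting 15 minutes each time. Persistently strong signals mean I should cool, and initially weak ones mean I should warm. A real transition should give a sigmoidal inflection that moves upward on warming and is absent with a low-melting unsaturated analog.

The long acquisitions will bracket the loaded discs' inflection, and I'll check fading methyls for new partner peaks. Even at the upper pressure I'll call only the outer lipids gelled, because simulations suggest the two innermost shells stay disordered.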